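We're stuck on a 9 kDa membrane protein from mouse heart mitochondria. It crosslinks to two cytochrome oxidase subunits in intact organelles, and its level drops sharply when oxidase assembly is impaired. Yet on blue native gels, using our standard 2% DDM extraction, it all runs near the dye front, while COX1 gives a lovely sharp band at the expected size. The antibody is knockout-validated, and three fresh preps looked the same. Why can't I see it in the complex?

Your 2% DDM is most likely stripping it off. The crosslinks and its dependence on assembly both argue that it belongs to the complex, and oxidase can lose a small peripheral subunit without a noticeable shift in the COX1 band. NDUFA4, also about 9 kDa, can behave this way. If you haven't ruled it out, check whether that is your protein. The DDM level that causes this loss varies between labs, so titrate down on your own material before ruling out membership.

Split one fresh prep and compare digitonin at 4 and 6 g per g of protein with DDM at 0.1, 0.5, 1 and 1.5 g/g, plus your usual condition. The ratio matters more than the percentage: at 5 mg/ml protein, 2% DDM is 4 g/g. The lowest dose, 0.05%, is there because retention may need less than 0.1% DDM. Extract for 10 to 15 minutes on ice in low-salt buffer, spin at 20,000 × g for 20 to 30 minutes, and load duplicate lanes to probe for your protein and COX1. I'd expect it to join monomeric oxidase and the supercomplexes in digitonin, and to move to the front as DDM rises. Blot the pellets too, since the lowest doses may extract poorly.

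If it still runs free, the next suspect is Coomassie, which can dislodge weakly bound subunits. Reduce the dye in the sample and use a light blue cathode buffer (0.002% G-250), or run a clear native gel. A second dimension in Tricine SDS-PAGE is also worthwhile, because the epitope may be buried in the intact complex, leaving only the free pool visible. Use 0.2 µm PVDF and a short transfer for such a small protein.

Failing that, crosslink intact mitochondria with DSP before extraction, or immunocapture oxidase from a digitonin extract, with knockout material as the control. If it only stays attached after crosslinking, even with the gentlest extraction, consider a loosely bound partner or assembly factor. Once you do see comigration, confirm that the band is absent from knockout material, and that it disappears or shifts with COX1 in your assembly-impaired samples.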